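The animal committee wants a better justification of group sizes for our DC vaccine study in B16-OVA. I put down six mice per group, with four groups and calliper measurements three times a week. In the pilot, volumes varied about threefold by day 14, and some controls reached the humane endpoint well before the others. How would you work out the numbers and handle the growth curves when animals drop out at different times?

I'd power the study on one primary comparison, such as growth rate in vaccinated versus control mice, using the pilot's standard deviation on the log scale. As an illustration using day 14 volumes, an SD of 0.5 in natural logs needs about ten mice per group to detect a halving (80% power, two-sided 5%), or about thirteen with three corrected comparisons. Six is probably too few. Show a range of SDs, allow for failed engraftment, randomise and measure blind.

Analyse log volumes with a mixed model including treatment-by-time interaction and random intercepts and slopes per mouse. Include every measurement up to euthanasia, which accommodates dropout driven by recorded size. Don't carry values forward or average only survivors. Plot individual curves, and add Kaplan–Meier analysis of time to humane endpoint, counting ulceration as an event.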